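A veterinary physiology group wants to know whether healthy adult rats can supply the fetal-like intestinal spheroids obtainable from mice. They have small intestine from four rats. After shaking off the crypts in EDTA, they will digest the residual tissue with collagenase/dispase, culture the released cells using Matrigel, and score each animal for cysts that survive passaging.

An empty well can mean that no capable cells were present, or that capable cells never began growing. To learn about the rat, the culture must make the second explanation as unlikely as possible.

In adult mice, that depends heavily on seeding. Digests stirred into gel fail for most animals, whereas cells first allowed to attach to a gel surface nearly always yield spheroids. Spreading may act as an injury signal, although this is unproven. It follows that cells should arrive in liquid and be covered afterwards. Placing a cushion under a gel suspension does not achieve this.

Accordingly, solidify 150–200 µL Matrigel per well in 24-well plates. Add washed cells in 250 µL EGF/Noggin/R-spondin medium and incubate for an hour at 37°C. Draw off the liquid, overlay 100–150 µL Matrigel, and, once it is firm, feed 500 µL of that medium with 10 µM Y-27632. The mouse schedule moves to growth-factor-free medium after two days.

The benefit is not established in rats, so divide every digest between this format and domes. Confirm that any cysts persist without mesenchyme.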